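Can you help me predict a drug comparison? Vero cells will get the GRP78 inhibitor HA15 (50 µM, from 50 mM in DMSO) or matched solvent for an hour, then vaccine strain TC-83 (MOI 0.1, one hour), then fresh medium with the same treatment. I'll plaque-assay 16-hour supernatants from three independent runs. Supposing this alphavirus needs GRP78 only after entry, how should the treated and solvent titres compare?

If GRP78 is needed only after entry, the pretreatment should leave the first round of infection about equal in both groups. At an MOI of 0.1, roughly 10% of cells will be infected initially. Because you restore HA15 after adsorption, it will be present when the virus needs the chaperone, plausibly for folding and maturation of its envelope glycoproteins in the ER. Each treated cell should therefore release fewer infectious particles. Alphaviruses begin releasing progeny within roughly four to six hours, so 16 hours allows further rounds in which that deficit can compound.

Could 50 µM HA15 lower the yield simply by killing cells? Sustained GRP78 inhibition can cause death through ER stress, but the exposure here totals only about 18 hours, and yield falls roughly in proportion to the cells lost. Losing 20% would cost only about 0.1 log, while a tenfold drop from death alone would require losing most of the monolayer, which would be obvious at harvest. Any toxicity would also push titres in the same direction, so it cannot reverse the prediction under your assumption. A viability reading from matched uninfected wells would document its share when you report the size of the effect.

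Your 1:1,000 dilution gives 0.1% DMSO, which Vero cells tolerate and both groups receive. Drug carried into the plaque assay will be diluted far below its working concentration at countable dilutions. Compare log titres paired by run. The exact reduction depends on how completely HA15 inhibits GRP78 and how strongly the virus relies on it, so the design alone cannot supply a fold change.

Expect the HA15-treated supernatants to have clearly lower 16-hour titres than the solvent controls, even though entry is unaffected.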